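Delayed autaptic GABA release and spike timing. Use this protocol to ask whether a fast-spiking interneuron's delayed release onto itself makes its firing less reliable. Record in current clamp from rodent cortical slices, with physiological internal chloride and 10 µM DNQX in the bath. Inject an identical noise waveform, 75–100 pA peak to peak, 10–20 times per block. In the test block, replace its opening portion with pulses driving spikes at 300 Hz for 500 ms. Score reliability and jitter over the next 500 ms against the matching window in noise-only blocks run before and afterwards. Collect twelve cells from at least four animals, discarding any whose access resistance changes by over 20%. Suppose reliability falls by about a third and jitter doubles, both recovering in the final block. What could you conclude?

The intended chain begins with about 150 spikes. These load the terminals with calcium, which sustains asynchronous GABA release for tens to hundreds of milliseconds. Some of that GABA opens autaptic GABA-A receptors, adding a conductance that varies between trials and can displace spikes. With physiological chloride, the driving force near threshold is roughly 20 to 30 mV, so events of around a nanosiemens give tens of picoamperes. That could matter against 75–100 pA of noise, provided the cell retains autapses after slicing, which the protocol never establishes.

The same spikes also leave sodium and calcium in the cell, recruit potassium and sodium-pump currents, and slowly inactivate sodium channels. The resulting after-hyperpolarization and threshold shift can span the whole scoring window. At an input resistance of roughly 100 MΩ, just 2 to 5 mV corresponds to 20 to 50 pA, comparable to the noise's entire excursion above its mean. Marginal spikes would drop out, and those remaining would cross threshold less decisively. This could plausibly produce the full loss of reliability and doubled jitter without any GABA.

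The final scores merge these two routes. Noise-only blocks lack both, and both fade before the recovery block. DNQX removes fast glutamatergic input and the access criterion limits recording drift, but neither separates autaptic from intrinsic effects.

The supported conclusion is therefore only that a 300 Hz train reversibly degrades subsequent spike reliability and precision. Attributing this to delayed release requires repeating both block types in the same cells under gabazine or picrotoxin, with matched train spike counts and comparable baseline firing, while measuring post-train voltage. The portion of the train effect removed by blockade is GABA-A dependent, and whatever persists is probably intrinsic. A blocker-sensitive barrage after the train would support an autaptic source. The relative shares cannot be judged without that test.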